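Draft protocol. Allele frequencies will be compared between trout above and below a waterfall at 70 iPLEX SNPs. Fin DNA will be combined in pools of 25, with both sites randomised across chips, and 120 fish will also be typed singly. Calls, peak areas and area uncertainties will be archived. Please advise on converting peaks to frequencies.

Comments. Chip effects would be the standard objection, but randomisation answers it. My concern is that a quotient of two signals must stay meaningful when one component is missing. Any positive background then pulls it away from its limit. In iPLEX, absent alleles often receive some area, probably from baseline noise, so a fixed difference between sites could pass for shared variation and suggest gene flow.

Subtracting the reported uncertainty can tighten homozygotes with little effect on heterozygotes, although clean panels may gain little. Homozygotes can also lie far from 0 and 1, so correcting heterozygote imbalance alone is insufficient. Please add these steps.

1. For every fish and pool, subtract each area's uncertainty, giving x for A and y for B.
2. Mark totals below about 3 as missing, then zero remaining negatives.
3. Calculate p = atan2(y, x)/(π/2) in radians, and compare clusters with and without subtraction.
4. Interpolate pool frequencies between each SNP's AA, AB and BB means, assigned 0, 0.5 and 1, clamping outside them.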